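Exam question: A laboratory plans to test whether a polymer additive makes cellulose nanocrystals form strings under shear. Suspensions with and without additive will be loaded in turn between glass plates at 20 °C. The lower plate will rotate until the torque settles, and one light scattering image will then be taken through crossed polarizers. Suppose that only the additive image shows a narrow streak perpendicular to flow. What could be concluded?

Model answer: The images would differ in more than the treatment, because a movable component in the measuring path is left in an uncontrolled position. An instrument's contribution cancels in a comparison only if it is the same on both occasions. Otherwise the treatment gets credit for the difference.

Here the two exposures probably cross different areas of the lower plate. Strings along flow would give the streak described, but so can the fixture or optics, even with the polarizers crossed. Since such streaks come and go with rotation, the additive-free image does not exclude them. An inert additive could thus be declared to create structure, and all that can yet be reported is a streak of undetermined origin.

To go further, the laboratory needs blanks without any suspension at several lower-plate rotations, matching the beam position, polarizers, exposure and gain. Streaks in any of them call for cleaning or a clear plate position, followed by remeasurement. Residual artifacts should be masked with the same sectors for both formulations before their azimuthal profiles are compared. Subtracting a single blank is unreliable.

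Elongated micron-scale structure becomes a reasonable conclusion if all blanks lack the streak, and it returns with the additive after cleaning and reloading and responds reproducibly to shear. In that case it is data, and must stay unmasked.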